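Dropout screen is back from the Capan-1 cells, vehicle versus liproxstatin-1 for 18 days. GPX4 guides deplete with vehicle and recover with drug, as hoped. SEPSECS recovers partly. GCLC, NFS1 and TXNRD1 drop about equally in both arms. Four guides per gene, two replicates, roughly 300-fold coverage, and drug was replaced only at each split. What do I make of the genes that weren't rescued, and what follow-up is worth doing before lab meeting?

Most likely, those genes are needed for something besides suppressing ferroptosis. NFS1 supplies sulfur for iron-sulfur clusters, TXNRD1 supports thiol reduction and nucleotide synthesis, and GCLC loss can kill pancreatic cancer cells largely by apoptosis, which liproxstatin-1 wouldn't prevent. Partial SEPSECS rescue fits nicely, since its loss affects both GPX4 and other selenoproteins, including TXNRD1.

GPX4 recovery shows that the drug worked, although protection may have dipped between splits. How GCLC knockouts die varies with context, so check it in Capan-1. Equal depletion also doesn't exclude ferroptosis masked by a second lethal defect, and your design could miss modest rescue.

Before lab meeting, plot individual guides for each replicate against day zero or plasmid counts, alongside non-targeting and core essential controls. Check whether counts are near zero in both arms, which would hide differences, and whether GPX4 recovers fully. Look up Capan-1 copy number too, since cutting amplified loci causes dropout regardless of function.

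If you have a week, titrate buthionine sulfoximine and auranofin with and without 1 µM liproxstatin-1, refreshed daily, using RSL3 as the positive control. Auranofin isn't specific to TXNRD1, so treat that result as supporting evidence.

Afterwards, run competition assays with two guides per gene, replacing drug every 48 hours. For GCLC, add a rescue arm with fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, since glutathione alone or its ethyl ester may not suffice. Also measure viability and BODIPY C11 oxidation in unsupplemented GCLC knockouts over 96 hours, with and without 20 µM Q-VD-OPh. Partial rescue by this caspase inhibitor, with no rise in lipid peroxides, would point to apoptosis. For now, report these three as "not rescued under these conditions".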